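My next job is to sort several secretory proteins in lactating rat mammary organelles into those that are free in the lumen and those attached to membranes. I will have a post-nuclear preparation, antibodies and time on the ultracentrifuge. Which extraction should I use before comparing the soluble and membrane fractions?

Most people would reach for carbonate, but here it leaves a little luminal β-casein that can even float with membranes. I could mistake contents for bound protein. Instead I'll extract for 30 minutes at 4°C, with protease inhibitors, in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, which clears β-casein better. After pelleting, washing and flotation, I'll accept only proteins that rise with calnexin once both β-casein and protein disulfide isomerase are gone.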